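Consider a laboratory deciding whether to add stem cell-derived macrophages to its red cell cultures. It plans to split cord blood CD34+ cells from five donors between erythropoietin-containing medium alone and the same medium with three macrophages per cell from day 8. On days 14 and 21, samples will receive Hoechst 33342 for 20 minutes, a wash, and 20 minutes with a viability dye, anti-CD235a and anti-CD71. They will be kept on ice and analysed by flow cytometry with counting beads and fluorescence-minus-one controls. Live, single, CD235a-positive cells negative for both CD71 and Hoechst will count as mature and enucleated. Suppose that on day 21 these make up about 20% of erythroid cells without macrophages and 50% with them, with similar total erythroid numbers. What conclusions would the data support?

The interpretation depends first on whether Hoechst-negative events really lack nuclei. Dye efflux, or macrophages competing for dye, could weaken staining. However, nucleated erythroblasts normally lie far above enucleated cells in Hoechst intensity, ice limits efflux, and the gate also requires loss of CD71, which most nucleated erythroblasts retain. To explain the difference, about 30% of all erythroid cells would have to appear falsely negative for DNA while also lacking CD71, specifically in coculture. That is implausible with gates set on fluorescence-minus-one controls, and a cytospin would offer simple confirmation.

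A second possibility is that macrophages raise the percentage by eating nucleated cells. Starting from 20 mature cells in every 100, reaching 50% by removal alone would require the total to fall to 40. The bead counts show similar totals, so the absolute number of mature cells has risen. Clearance of extruded nuclei could shift the denominator somewhat, but likewise cannot create additional bead-counted enucleated cells.

The data would therefore support the conclusion that adding macrophages from day 8 gives about 2.5 times as many mature, enucleated erythroid cells at day 21, without an evident change in overall expansion. If consistent across the five donors, this favours adopting coculture for a day 21 harvest. The result does not distinguish contact from secreted factors, or faster maturation from better survival of mature cells, and red cell function would need separate assessment, but the gain in yield stands.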